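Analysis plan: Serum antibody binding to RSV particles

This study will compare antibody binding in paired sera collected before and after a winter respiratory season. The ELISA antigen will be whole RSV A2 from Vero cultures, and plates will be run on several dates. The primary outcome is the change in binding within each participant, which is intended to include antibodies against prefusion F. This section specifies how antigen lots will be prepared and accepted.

Conventional practice treats refrigerated, unfixed virus as native antigen. Its prefusion F, however, can be scarce after sonication and nearly gone within about three days, so run date could masquerade as a serological difference.

Lots will therefore be scraped and clarified cold, without sonication. Harvest time, starting near 60 hours, will be chosen by the AM22-to-motavizumab concentration ratio in a sandwich ELISA with noncompeting capture. Each concentration will equal the stabilized prefusion standard's concentration at a linear-range absorbance multiplied by the sample's dilution factor at that absorbance.

Unfixed antigen will be used only on harvest day. Antigen for storage will be fixed fresh for 12–24 hours at room temperature. Because guidance on dose is limited, we will test a formaldehyde series around 0.05%, with an untreated control, and select the middle of the range preserving both ratio and total F.

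Fixed lots will be dialyzed into 550 mM sodium chloride, stored at −80 °C and separately verified as inactivated. Both measures will be rechecked on each run date, and paired sera will share a plate.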